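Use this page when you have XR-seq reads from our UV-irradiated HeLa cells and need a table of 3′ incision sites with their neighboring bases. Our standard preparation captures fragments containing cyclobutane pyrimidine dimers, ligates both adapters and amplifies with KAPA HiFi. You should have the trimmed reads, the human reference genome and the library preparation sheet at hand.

1. Align permitting mismatches. Keep lengths where read count times peak positional dipyrimidine frequency stays high, typically 22–30 nucleotides, to favor repair products.
2. Fetch three strand-correct reference bases downstream of each read. Ends alone can mislead, because unligated fragments can misprime at adapter-like insert bases, which trimming displaces into this flank.
3. Per length, divide the frequency of matches to the adapter's first three bases by the product of their background frequencies. Enrichment peaking in short reads indicates likely truncation.
4. **If enriched, delete matching reads of every length.** They place cuts too near the lesion and fake a motif. Size cutoffs miss some, and extension cannot recover unknown ends.
5. Inspect two-base matches but retain them, because removal costs too many genuine reads. Distrust lingering adapter-like motifs.
6. Filter background sites identically, because about 1–2% of real cuts are also lost.
7. Plot mismatch position by length for reads whose only change is cytosine to thymine. This marks the dimer, so short-read excesses 1–3 nucleotides from the 3′ end should diminish.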